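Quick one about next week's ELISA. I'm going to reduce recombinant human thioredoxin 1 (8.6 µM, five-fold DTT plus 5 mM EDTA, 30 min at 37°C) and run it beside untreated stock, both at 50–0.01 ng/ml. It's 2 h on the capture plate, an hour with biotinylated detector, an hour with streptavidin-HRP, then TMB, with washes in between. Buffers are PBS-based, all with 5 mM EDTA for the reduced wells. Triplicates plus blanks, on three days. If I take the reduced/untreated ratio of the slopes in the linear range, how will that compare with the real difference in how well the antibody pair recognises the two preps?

Your slope ratio should track the real difference in recognition, within ordinary assay scatter. Only the reduced wells get EDTA, so I did consider whether it could shift their signal by itself. However, antibody binding rarely needs divalent metals, and biotin–streptavidin binding doesn't. HRP's iron is held in haem, its structural calcium is tightly bound at neutral pH, and the TMB reaction runs after the wells are emptied. EDTA's main effect will be to slow reoxidation of your thioredoxin. The DTT is diluted about 2,000-fold to roughly 20 nM at your top standard, far too little to harm the antibodies. A ratio of 0.5 would mean that the pair detects the reduced prep about half as well.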